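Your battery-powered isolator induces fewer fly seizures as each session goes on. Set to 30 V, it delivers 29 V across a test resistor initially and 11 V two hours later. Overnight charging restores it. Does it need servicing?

It probably just needs a new battery. Output that falls with use and recovers after charging points to a battery running down, and a drop from 29 to 11 V easily explains the lost seizures. If the manual promises much more than two hours, the pack has probably lost capacity. Less likely, the charger isn't filling it, or a DC offset or unnecessary time switched on is draining it.

Fit the specified replacement, charge it fully and repeat your resistor test every half hour through a normal session, using your usual train. Watch the whole train on an oscilloscope, since the last pulses may sag first, and check that the output is zero between trains. If it holds near 29 V, you're done. If it still fades, check the charger's output. Send the unit for service if a good battery and charger don't cure it, or if the pack isn't user replaceable.

Meanwhile, borrow an isolator or run short sessions, switching off between flies and stopping when output falls by about 5%. Don't stimulate with the charger connected unless the manual allows it, because that can defeat the isolation and add noise.

Repeat measurements from the affected sessions wherever you can't vouch for the delivered voltage, as flies tested late will have looked falsely resistant. In future, interleave genotypes and log the output at the start and end of each session.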